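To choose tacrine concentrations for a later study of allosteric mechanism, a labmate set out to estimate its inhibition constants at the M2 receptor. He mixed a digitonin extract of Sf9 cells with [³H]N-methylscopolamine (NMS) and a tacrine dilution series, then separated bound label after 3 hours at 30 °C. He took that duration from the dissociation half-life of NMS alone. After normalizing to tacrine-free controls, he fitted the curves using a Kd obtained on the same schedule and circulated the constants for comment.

These constants cannot yet guide the next study, because the controls and the Kd were both measured away from equilibrium. In this extract, NMS binding passes through a maximum at roughly 20 minutes and then subsides, remaining constant from 9 to 21 hours. The likely reason is a gradual move of sites to lower affinity, which a single-exponential dissociation does not expose. His 3-hour controls are therefore too high. NMS alone needs about 15 hours, when its Kd should be around 10 nM.

Normalizing does not cancel the error. Tacrine slows equilibration and can conceal the overshoot, so different tubes are at different stages. Its weaker apparent inhibition constant can rise about tenfold with prolonged incubation. I would redo the work in this order.

1. Record specific binding over time at NMS concentrations below, near, and above Kd, with and without tacrine. Cover the first hour closely, then take 3, 6, 9, 15, and 21 hours, extending the tacrine series further.
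2. Where there is a hump, fit B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), with the final level P adjustable. On the descent, the proportional overestimate is approximately (A/P)·exp(−k_slow·t).
3. Treat a descent that halts above zero as probable redistribution. Suspect inactivation if it never halts, since long incubations can cause real losses.
4. Adopt a time inside the plateau for every condition, trying 21 hours first with tacrine. Confirm that adding the ligands together and adding them one after the other give the same answer.
5. Compare the final points with saturation curves prepared separately for that time. If a short-lived receptor population might account for the drop, try recovering the binding with a late dose of saturating NMS.

He can then repeat the inhibition curves, refit them with the equilibrium Kd, and choose his concentrations.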